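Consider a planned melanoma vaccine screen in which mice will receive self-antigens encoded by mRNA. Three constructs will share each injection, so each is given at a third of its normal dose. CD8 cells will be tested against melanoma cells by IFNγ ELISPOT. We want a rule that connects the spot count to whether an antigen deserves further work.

First compare days 10 and 30 after dosing, measuring peptide and tumor-cell responses to one candidate at its pooled dose beside a matched irrelevant construct. Counts equal background plus a response that depends on dose and time. A small, growing response can therefore hide in background early and emerge later. Continued growth is the assumed step for mRNA; it is known for VSV-IFNβ encoding Lcn2, assayed against mouse liver tumor cells. Unless the candidate's tumor-cell response clearly beats control on day 10, decide around day 30, and retest negatives alone at full dose before rejecting them.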